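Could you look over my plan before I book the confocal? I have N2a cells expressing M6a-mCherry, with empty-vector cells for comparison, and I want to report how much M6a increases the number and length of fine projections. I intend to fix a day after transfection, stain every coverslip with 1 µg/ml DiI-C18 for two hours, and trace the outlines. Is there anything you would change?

Trace the mCherry tag, omit DiI, and replace the empty vector with an mCherry-tagged membrane protein that reaches the surface without making tubules. Besides overlapping mCherry spectrally, DiI can leave M6a's thin tubules partly dark, selectively lowering that group's counts and lengths. How much is unknown, since the evidence is qualitative.

Begin by measuring both groups in the red channel alive and again after fixation, which can itself remove or shorten projections. If number or length drops, use fast, gentle live imaging throughout.

If fixation passes and you want a common stain, NBD-C6-sphingomyelin reaches the tips better. Fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent. Trace both channels independently, then divide stain count by tag count, and stained length by tagged length for matched tubules. Neither ratio should fall below one by more than your retracing error.

Finally, count projections exceeding 5 µm in about 30 cells per construct, scoring detached fragments separately.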